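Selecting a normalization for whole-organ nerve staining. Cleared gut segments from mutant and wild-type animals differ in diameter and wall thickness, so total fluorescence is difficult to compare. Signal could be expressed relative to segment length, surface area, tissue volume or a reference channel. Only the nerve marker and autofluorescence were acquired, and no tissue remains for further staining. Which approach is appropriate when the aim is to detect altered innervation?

Normalize to segment length, using segmented nerve volume or traced length in place of total fluorescence. Nerve per millimetre of gut, taken around the full circumference, shows whether the amount of innervation has changed without being diluted by a wider or thicker wall. This assumes matched anatomical regions and similar overall gut length, since a shorter gut can pack the same nerves more closely.

Report diameter and wall thickness alongside it, with a secondary density measure. Surface area suits the sheetlike myenteric plexus and is the better main denominator if circumferences are incomplete. Layer volume suits questions about how well muscle or mucosa is supplied. If nerve per length is unchanged but nerve per volume falls, the likely explanation is more tissue around the same nerves. If both fall, the case for reduced innervation is much stronger.

Use autofluorescence to outline the wall and its layers, but avoid dividing by its intensity, which varies with tissue composition, blood and fixation. Outer muscle can peel away unnoticed with the myenteric plexus, so inspect a 3D surface reconstruction first and measure only where both plexus layers are physically intact. With the nerve channel visible, trim bundles entering from the mesentery, which inflate the total. No further staining is needed.

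Before comparing genotypes, plot nerve contrast against depth, because poorer antibody or light penetration in thicker walls can imitate nerve loss. If deep signal fades, restrict both groups to a layer that is reliably resolved. Apply the same trimming and segmentation rules blind, and treat each animal as one replicate. How much trimming matters is uncertain, so compare results with and without it.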